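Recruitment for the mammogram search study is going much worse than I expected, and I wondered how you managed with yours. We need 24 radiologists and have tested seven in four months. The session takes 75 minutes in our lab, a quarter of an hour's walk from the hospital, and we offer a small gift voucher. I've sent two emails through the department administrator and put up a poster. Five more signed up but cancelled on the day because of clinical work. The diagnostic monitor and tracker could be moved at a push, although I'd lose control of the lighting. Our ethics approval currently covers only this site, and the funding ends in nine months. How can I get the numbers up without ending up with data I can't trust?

I'd take the experiment to the radiologists. With the walk, you're asking for nearly two hours, and your current rate only gets you to about 23 as the money runs out. Borrow a reporting room, which will already have dim, controllable lighting. Use your own monitor, check its calibration after moving, and match your lab's light level with a lux meter.

Submit the ethics amendment now and ask about hospital permissions, since these may take a couple of months. Include a second hospital, conference testing and payment closer to a professional rate, so that you only amend once.

Meanwhile, rebook the five who cancelled and ask your seven for introductions. Five minutes at a departmental meeting, backed by the breast imaging lead, should beat more emails. Offer early, late and short-notice slots. If 75 minutes remains the obstacle, split it into two sessions with the same cases, recalibrating the tracker each time. Record site and session format, and check that the pattern holds without the original seven.

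If you haven't reached about 15 in four months, use the second hospital or a breast imaging conference, where a quiet room can yield several readers a day. Enquire now, as space goes early. I'd add trainees or reporting radiographers only as a last resort, analysed separately, because expertise changes search behaviour.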